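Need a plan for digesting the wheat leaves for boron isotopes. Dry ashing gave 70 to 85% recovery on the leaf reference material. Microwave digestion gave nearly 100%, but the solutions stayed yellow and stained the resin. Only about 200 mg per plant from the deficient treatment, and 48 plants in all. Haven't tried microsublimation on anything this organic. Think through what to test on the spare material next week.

I'll keep the microwave digestion and test ways to remove the leftover organics, since ashing losses could fractionate boron. At perhaps 2 to 5 μg/g, deficient plants hold only 400 to 1,000 ng each, so blanks matter.

1. I'll start with a harder digestion: 100 mg, 5 mL nitric acid and 1 mL peroxide, predigested cold, then held at 200 °C for 30 minutes within vessel limits, avoiding borosilicate throughout.
2. Part of each digest goes through the usual columns. If the resin stays clean and recovery is complete, that's the simplest route.
3. Another part goes to microsublimation, starting with 50 μL at about 95 °C overnight. That needs preconcentration, so I'll check gentle evaporation separately for boron loss, and watch for organics carrying over.
4. My fallback is ashing with a slow ramp to 550 °C and a little low-boron alkali carbonate to retain boron, provided its blank is acceptable.

Each route gets triplicate reference leaf, spare wheat, blanks and a boric acid standard, all at deficient-plant boron amounts. I want recovery above 95%, blanks around 1% or less, and δ11B within about 0.5‰ of known values.

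Only then will I run the 48, mixing treatments across batches and holding back half of each deficient sample.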